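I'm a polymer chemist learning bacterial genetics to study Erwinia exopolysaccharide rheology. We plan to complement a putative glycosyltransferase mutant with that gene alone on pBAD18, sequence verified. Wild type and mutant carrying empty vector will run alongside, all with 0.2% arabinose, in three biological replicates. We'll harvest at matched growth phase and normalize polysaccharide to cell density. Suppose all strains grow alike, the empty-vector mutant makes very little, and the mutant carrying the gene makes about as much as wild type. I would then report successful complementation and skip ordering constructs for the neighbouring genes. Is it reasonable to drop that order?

The reason to order neighbouring genes would be that your mutation also disrupts them, which is plausible because exopolysaccharide genes often share an operon. But if loss of a downstream product caused the defect, supplying only the glycosyltransferase should leave production low. Your proposed result goes against that, and equally against an unrelated mutation elsewhere being responsible.

Could something other than the gene explain the recovery? Arabinose can be a carbon source for Erwinia, and sugar supply affects polysaccharide yield, but every strain receives the same amount and the empty-vector mutant still makes very little. The vector and its selection are shared too. They might shift the wild-type baseline somewhat, but they can't explain the gap between two mutant cultures that differ only by the insert. Similar growth, matched harvests and normalization make a biomass artefact unlikely.

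The remaining difference is expression level, since an induced multicopy plasmid may supply more enzyme than the chromosome does. For that to mislead you, the excess enzyme would have to substitute for a missing neighbour. Glycosyltransferases are generally selective for their donor and acceptor, and you are restoring the very gene you disrupted, so a bypass that returns production to wild-type levels is a much less likely explanation than ordinary rescue. Equal yield doesn't establish identical chain length or rheology, but your claim concerns production, and constructs for the neighbours wouldn't settle those properties anyway.

Yes, with that outcome I would be confident reporting successful complementation of polysaccharide production and dropping the order.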